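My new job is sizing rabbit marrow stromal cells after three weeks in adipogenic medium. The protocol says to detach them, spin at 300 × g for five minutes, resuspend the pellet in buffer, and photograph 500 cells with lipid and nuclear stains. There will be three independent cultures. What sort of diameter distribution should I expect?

The obvious concern is mistaking free fat droplets for cells, but the nuclear stain will distinguish them.

What bothers me more is that only material reaching the bottom gets measured. When the trait under study also influences recovery, the survivors give a lopsided picture. It happens in mapping binding sites on membrane complexes: a strongly labelled fragment can linger atop a gradient, possibly loosened by detergent, and be missed by anyone analysing just the main peak.

My stragglers would be buoyant, lipid-rich cells, aspirated with the supernatant. I'd get too few large cells and underrate differentiation.

I can only suspect that for rabbit cells. Cultured adipocytes go either way, for reasons nobody has established. Six-day mouse OP9 pellets span all stages, roughly 7–40 µm, yet human marrow cultures can yield floaters. I can't predict my distribution until I've looked in both places.

I'll hold back some mixed suspension before spinning, then search the surface, supernatant and pellet for nucleated, lipid-rich cells. If the pellet matches the unspun counts and diameters, particularly above 30 µm, the protocol stands. If not, I'll report sizes from unspun material. Should we later want pure adipocytes, I'll harvest and wash any that float, or gently size-sort those that sink.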